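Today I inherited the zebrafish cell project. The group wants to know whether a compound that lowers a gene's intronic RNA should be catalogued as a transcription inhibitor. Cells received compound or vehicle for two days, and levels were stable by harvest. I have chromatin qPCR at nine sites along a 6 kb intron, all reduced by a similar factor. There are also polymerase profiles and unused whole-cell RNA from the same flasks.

What else could lower all nine sites equally? Faster splicing could, if the starting profile were flat. That can happen when chromatin holds on to slowly degraded lariats, whose surviving 3' portions offset the 5' excess of nascent RNA. Support for such retention is slim, and I cannot assume it in fish, so I need to tile the whole-cell RNA.

I will look at calibrated vehicle samples before dividing anything. An upward profile means lariat degradation lags elongation, and a compound/vehicle ratio climbing 3' would then suggest faster splicing. A downward profile would make that climb suggest slower splicing. Flat ratios in both preparations would support the inhibitor label.

Next I will fit both ratio sets to signal = initiation × [(L − x)/v + 1/ks + fx/kd], for position x in length L, processing rate ks and lariat degradation speed kd. The polymerase data constrain the change in elongation speed v. Retention f equals 1 for whole cells, with one fitted chromatin value covering both treatments.

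Before answering, I should try f = 0, different baseline rates, and compound-slowed lariat decay. I will trust the direction of any splicing change more than its size.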